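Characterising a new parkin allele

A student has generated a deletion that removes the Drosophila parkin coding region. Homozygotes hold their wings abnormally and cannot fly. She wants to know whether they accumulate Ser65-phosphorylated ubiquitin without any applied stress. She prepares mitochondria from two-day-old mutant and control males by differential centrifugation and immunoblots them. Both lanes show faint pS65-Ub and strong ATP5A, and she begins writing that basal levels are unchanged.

That conclusion requires a blot of whole-animal lysate. Without parkin, pS65-Ub collects chiefly on enlarged, disrupted muscle mitochondria, and crude fractions largely miss it. These organelles may sink with the debris or shatter into pieces too small to pellet, although neither route is proven. Strong ATP5A offers no reassurance, because the affected mitochondria are depleted of that protein.

The remedy is to solubilise first and centrifuge afterwards. Ten age-matched flies go directly into 180 µL of cold RIPA buffer with protease and phosphatase inhibitors. They are beaten with ceramic beads in three 10-second bursts, with cooling between, and left on ice for 10 minutes. After 5 minutes at 21,000 × g, 90 µL of supernatant is spun for another 10 minutes, and 50 µL is retained. Each lane receives 30 µg of protein, and signal is normalised to a total-protein stain.

A null should give a strong signal, and young controls almost none. Absence from Pink1-null flies confirms specificity. To locate the loss, the student can blot every pellet and supernatant beside total lysate for both genotypes.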